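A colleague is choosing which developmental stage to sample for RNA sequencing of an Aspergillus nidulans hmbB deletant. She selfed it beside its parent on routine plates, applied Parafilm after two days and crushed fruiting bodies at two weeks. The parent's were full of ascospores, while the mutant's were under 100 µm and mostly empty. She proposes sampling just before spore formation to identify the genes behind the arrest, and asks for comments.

Establish whether there is a fixed arrest before sequencing. This deletant looks nearly barren on both sealed and ordinary unsealed plates, apparently because it needs intermediate aeration. Repeat with 40–45 mL of complete agar per 9 cm dish, never sealed, alongside those two conditions, since the supporting evidence is slim. Look along the colony perimeter for a few normal-sized cleistothecia and score them separately. Allow four to six weeks for abundant ascospores, expecting their already poor viability to dwindle to nothing. If these bodies appear, design the sampling around delayed, condition-dependent development.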